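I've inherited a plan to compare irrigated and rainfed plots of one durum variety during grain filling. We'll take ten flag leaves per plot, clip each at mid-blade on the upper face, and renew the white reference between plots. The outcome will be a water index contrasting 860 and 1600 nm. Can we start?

This is an indirect score, so I should ask whether something incidental separates the groups and shifts it. Lung cultures under deeper liquid can appear slower at particle transport, possibly because of the liquid alone.

My candidate is leaf face. Wheat undersides return more near-infrared and less 1600 nm light, probably for anatomical or compositional reasons. They look wetter on this index, despite the strong water bands favouring the top.

For that to fake a treatment effect, one group must contribute more undersides, and ours contribute none. On a single fixed face, 1600 nm indices detect water regime well. We'll start as written and compare plot means.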